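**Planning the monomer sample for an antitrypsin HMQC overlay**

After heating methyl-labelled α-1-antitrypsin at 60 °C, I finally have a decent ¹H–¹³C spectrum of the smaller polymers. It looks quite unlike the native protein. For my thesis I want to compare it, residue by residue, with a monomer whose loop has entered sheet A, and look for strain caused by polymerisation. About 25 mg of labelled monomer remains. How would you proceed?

**Accepted answer:** Spend that protein on a chymotrypsin digest, even though the recovery will be disappointing. A large share becomes covalent enzyme–serpin complex, but you can retrieve enough free cleaved monomer for a 2D spectrum.

The economical alternative, Glu-C, would manufacture the very strain you are looking for. It cleaves P5–P4, whereas chymotrypsin cleaves P1–P1′, so the new strand stops four residues early. Two groups of methyls near the bottom of sheet A respond with shifts reaching roughly 0.3 ppm. On a difference map, they appear to belong to the polymer.

Start with a small reaction to check your enzyme's activity. Then mix bovine chymotrypsin and antitrypsin at 1:1.5 by moles, for example 200 nmol with 300 nmol, and hold at 37 °C overnight. In the morning, add a cocktail that blocks serine proteases. Load onto an anion exchange column in 20 mM Tris, pH 8.0, and run a gradient from 0 to 1 M NaCl. Check the fractions by SDS-PAGE, pooling those with neither complex nor uncut protein. Mass spectrometry will tell you whether the right bond was cut.

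Collect monomer and polymer spectra with buffer and temperature matched. Both withstand 328 K, where the polymer peaks are sharper.

If you need assignments, a larger Glu-C batch is fine for that job and can be assigned near 321 K without deuteration. Transfer the peaks lying within 0.05 ppm in ¹H first, and allow bigger jumps only when the structure justifies them.

Finally, compute Δδ = √[ΔδH² + (ΔδC/4)²] for each methyl and colour the structure accordingly, watching valines 145, 173, 311 and 321. A difference that disappears on switching from the Glu-C sample to the chymotrypsin sample comes from strand length.

Expect close agreement for small heat-induced polymers, which are mostly circular. It will not prove a particular linkage, and polymers made with denaturant would need their own comparison.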